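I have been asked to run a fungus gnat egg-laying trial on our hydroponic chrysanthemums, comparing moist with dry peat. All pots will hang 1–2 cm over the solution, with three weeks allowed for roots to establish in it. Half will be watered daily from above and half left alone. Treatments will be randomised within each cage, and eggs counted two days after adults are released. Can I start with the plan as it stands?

Most people would ask whether the gnats favour the brighter end of a cage, but randomising positions covers that. I am less sure of a treatment defined by shutting off one water supply when a second lies just below, with fibres reaching into it. Wet fibres gather into ropes, and liquid creeps up the spaces inside a rope without anyone adding a drop.

Three weeks gives the roots time to make such ropes. Some of my supposedly dry pots could then be about as wet as the watered ones. The contrast in egg counts would shrink, and I might decide that the gnats care little about moisture when I had hardly offered them a choice.

The plan needs changing first. At this spacing, three or more roots clinging together can wick up enough solution to hold peat above 70% water by volume. A pot that is dry just after transplanting may therefore be sodden by release day, depending on its own roots, so an early check won't do.

I'll grow spares and inspect underneath just before release, leaving the pots seated so that I don't create bundles myself. I'll record no contact, separate roots or continuous wet bundle, and oven-dry examples of each to get grams of water per 100 cm³. In a pilot, I'll separate the bundles under a few pots, which should make them dry relative to the rest. If that works, I'll keep roots separated in both treatments, and still measure each pot's moisture at the egg count before calling it dry.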